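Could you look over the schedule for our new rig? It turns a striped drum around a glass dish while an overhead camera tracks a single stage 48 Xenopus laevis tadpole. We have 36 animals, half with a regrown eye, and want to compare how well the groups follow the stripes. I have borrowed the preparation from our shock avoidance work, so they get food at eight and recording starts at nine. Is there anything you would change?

I would move that meal to the previous morning. Feeding before and during training helps tadpoles learn avoidance, but satiated animals often barely swim. Your camera cannot extract a swimming direction from a stationary tadpole any more than you could. Calling those tracks failures would understate vision, and filtering them out would waste your small sample.

End the last meal by nine on the day before recording, and transfer both groups to clean medium so that nothing remains to filter. Since you record animals singly, stagger the transfers to give each about 24 hours without food. Keep the test dish free of food too, run the drum both ways, and feed each animal when it finishes.

For each group, report how many animals gave a scorable direction as well as how many followed, averaging over the two rotations. If many tracks are stationary, look for leftover food before adjusting the drum.

The best fasting time has not been established, so try this on spare siblings and confirm that most keep moving and remain healthy.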